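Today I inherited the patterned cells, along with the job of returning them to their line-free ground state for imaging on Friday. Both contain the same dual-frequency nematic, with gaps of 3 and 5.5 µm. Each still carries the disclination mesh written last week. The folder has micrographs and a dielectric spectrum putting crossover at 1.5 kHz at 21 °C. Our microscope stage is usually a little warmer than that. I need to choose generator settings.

My first thought is to apply 100 Hz and pull everything upright. But a mesh that lasts a week sits behind an energy barrier. Aligning the bulk could leave its structure in place, ready to reappear when I disconnect. Turning up the voltage would be a gamble too.

I need to unsettle the lines before aligning anything, and the strong director fluctuations around crossover do that. Parking at 1.5 kHz could miss them, since the warmer stage pushes crossover higher. I will find where the field's aligning effect reverses on the stage and sweep down across that point.

Provisionally, that means 5 kHz to 800 Hz at a steady 8 Vrms over about forty seconds, while I watch for flickering and breakup. I will stay at 800 Hz until the view is mostly vertical and clear of lines, then turn off. The thicker cell may want somewhat more voltage.

Nobody has established failure rates, so I will cycle each cell several times and search for leftover mesh after relaxation, with the polarizers out too.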